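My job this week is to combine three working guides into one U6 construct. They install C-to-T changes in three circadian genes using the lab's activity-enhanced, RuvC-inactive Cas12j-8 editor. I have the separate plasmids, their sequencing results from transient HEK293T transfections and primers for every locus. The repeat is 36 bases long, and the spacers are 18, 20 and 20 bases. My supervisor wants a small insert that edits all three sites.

My first instinct is to put tRNAs between the guides. Cas12j uses RuvC to cut up its own array, ours has no working RuvC, and so something else ought to release them. But that argument comes from purified reactions, and it predicts cellular editing poorly. In HEK293T cells this editor can use three spacers separated by nothing except repeats, with efficiency near that of individual guides. Even the HDV ribozyme at the end seems unnecessary. I will begin with neither addition.

First I will verify that the editor tube really holds the enhanced variant, since wild-type Cas12j-8 would make any design look poor.

Next I will copy the validated repeat in front of each spacer, join the three units and follow them with the terminator. I count 108 bases of repeats, 58 of spacers and about seven for starting and stopping transcription, making 173 before cloning ends. A pair of tRNAs would push that past 300.

I need five guide conditions in replicate: the array, the three singles and a pool of the singles. Each gets the same amount of editor and the same total guide DNA. The pool matters because it also makes three guides share the editor. For each locus I will choose one cytosine and divide its editing with the array by its editing in each control.

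If array and pool are indistinguishable given replicate spread, I am finished. If they both lag behind the singles, I should investigate dose or competition. Only a lag peculiar to the array justifies rebuilding. Then I would shuffle the spacers or append a repeat or ribozyme, and afterwards consider internal processing elements, treating all of these as guesses.

The evidence is slim, so I will repeat this check if we add guides, switch cells or move to low-copy delivery. I also must not write that the dead protein processes the RNA, because editing cannot tell me that.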